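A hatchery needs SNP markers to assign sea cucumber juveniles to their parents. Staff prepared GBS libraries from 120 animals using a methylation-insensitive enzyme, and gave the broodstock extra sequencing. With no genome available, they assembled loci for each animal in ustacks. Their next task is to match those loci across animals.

**1. Which merging procedure protects the markers that parents and juveniles share?**

Put every animal's consensus sequences, uniquely named by animal and locus, into one artificial FASTQ with fixed high scores. Feed this back into ustacks with `-m 1`, so that single records count, and start with `-M 2 -N 4`. Keep clusters drawn from at least 60 individuals. The customary cstacks merge can finish normally while omitting most shared tags, especially heavily sequenced ones like the broodstock's.

**2. Why might a heterozygous parent still appear to have no SNP?**

Its alleles may survive as two reference tags, each collecting only its matching reads. After the presence filter, run all-against-all blastn and reduce every group with 98% or greater identity to one representative. Do this before mapping with Bowtie 2 and calling with GATK.

**3. What needs checking in this species?**

The procedure rests on a little plant data and older software, so confirm that it captures nearly all the shared tags from a comparable cstacks run. Also screen for repeats, because this enzyme does not favour low-copy DNA.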